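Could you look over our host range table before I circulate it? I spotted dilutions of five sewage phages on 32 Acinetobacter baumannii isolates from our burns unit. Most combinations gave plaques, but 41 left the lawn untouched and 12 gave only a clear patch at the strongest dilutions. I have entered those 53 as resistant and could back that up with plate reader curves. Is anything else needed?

Those 53 pairs may still replicate in broth, and growth curves can miss that too. Add phage at 10^4 PFU/ml to each isolate, diluted 1:100 in LB, in triplicate. Shake at 37°C for three days, transferring 1:100 daily. Titre filtered samples each day on a separate strain where that phage forms countable plaques. Include a known host, phage alone and bacteria alone. Two transfers leave about 1 PFU/ml of input, so titres well above that, with clean controls, show replication. If the phage vanishes but thrives on the known host, enter "no infection detected".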